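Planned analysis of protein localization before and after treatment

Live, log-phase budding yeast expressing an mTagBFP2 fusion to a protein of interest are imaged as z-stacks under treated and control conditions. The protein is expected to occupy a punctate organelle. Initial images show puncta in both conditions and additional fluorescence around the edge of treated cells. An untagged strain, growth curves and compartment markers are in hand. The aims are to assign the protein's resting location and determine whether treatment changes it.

Edge fluorescence will be regarded as a suspected artifact until a second fluorescent protein reproduces it. Many mTagBFP2 fusions show plasma membrane signal in one experiment and lose it in another, which can imitate a treatment effect. The untagged strain addresses only autofluorescence, markers establish only position, and normal growth does not prove correct targeting. Retagging the opposite terminus would retain the fluorophore in question.

1. We will construct a GFP counterpart with identical promoter, linker, terminus and copy number.
2. Both strains will be imaged alongside each other under both conditions on a minimum of three days, with the fraction of cells bearing rings reported day by day. An unrelated mTagBFP2 fusion will be included, but a lack of rings in it will not validate ours.
3. Relocalization will be accepted only if it consistently accompanies treatment in the GFP strain as well. Signal restricted to mTagBFP2 will be described as a probable tag artifact. Interim reports will note the ring with this caveat and infer nothing about trafficking.
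4. Puncta will be evaluated independently, since internal signal is often sound. We will compare them with markers of the expected organelle and of other punctate organelles, in three replicates of about 30 cells. A match requires the same z-section and overlap exceeding half the punctum's area.
5. For each channel, colocalization will equal matched puncta divided by all puncta. Where brightness differs, the channel with fewer puncta will decide. Even markers of one organelle overlap incompletely, so our targets are above 44% for the expected compartment and below about 5% elsewhere. Late Golgi and early endosomes will count as one compartment.

Evidence for the artifact is qualitative and limited to one laboratory's unstressed cells, and its cause and frequency are unknown. Our ring could therefore be genuine. Because green and red tags can also misdirect proteins, conclusions will rest on agreement between tags. Future strains will use mTagBFP2 only for internal reference markers whose surface signal can be ignored.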